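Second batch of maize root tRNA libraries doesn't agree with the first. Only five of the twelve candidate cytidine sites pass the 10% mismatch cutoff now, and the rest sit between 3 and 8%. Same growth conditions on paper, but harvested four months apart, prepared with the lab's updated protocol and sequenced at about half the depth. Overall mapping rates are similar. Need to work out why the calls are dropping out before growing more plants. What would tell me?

The updated protocol is my first suspect, particularly any change to reverse transcription. The deciding experiment is to prepare leftover RNA from both harvests with both protocols, ideally two or three samples per harvest. If mismatch rates follow the protocol, it's technical, and if they follow the harvest, the RNA differs.

Before that, run both datasets through identical analysis settings and work through these:

1. Compare the protocols. RT enzyme, temperature, time, salt, dNTPs and manganese can all alter misincorporation. Check whether the five surviving sites and familiar modifications such as m1A58 and m1G37 also shifted. A general drop, a different mix of substituted bases or more stops points to RT, so restore the old conditions. Changed size selection can also exclude truncated products, and harsher alkaline treatment can damage m3C.

2. Downsample batch one to match batch two's coverage at each site, and repeat the calls about 20 times. Lower depth adds noise but shouldn't push rates consistently down. At 500 reads, a true 12% will usually measure about 9 to 15%, whereas at 50 reads it could easily fail. Sites that barely passed originally are especially likely to slip back.

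3. Inspect the reads at the seven lost sites. Similar overall mapping rates can hide a changed mix of near-identical tRNAs, with unmodified copies diluting the signal. Compare distinguishable isodecoders separately, and include organellar tRNAs in the reference.

4. Consider biology if the difference follows the harvest. Root age, the length of tip sampled, temperature and harvest time are the things to match when you regrow.

If no first-batch RNA remains, running the second batch through the old protocol still tests the main suspect.

I wouldn't discard the seven sites, since 3 to 8% is well above sequencing error at good coverage. Call them against a measured background instead of a fixed 10%, and add an AlkB-treated aliquot to the comparison, as loss of signal would support m3C.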